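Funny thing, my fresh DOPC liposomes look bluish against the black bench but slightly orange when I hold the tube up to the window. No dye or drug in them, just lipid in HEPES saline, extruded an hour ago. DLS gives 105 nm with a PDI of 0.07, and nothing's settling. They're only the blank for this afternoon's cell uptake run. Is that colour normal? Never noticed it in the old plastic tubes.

Yes, that's normal. Liposomes around 100 nm scatter blue light more strongly than red, so against a dark bench you see the scattered blue, and against the window you see the orange-tinted light that gets through. It's the same effect that gives blue skies and red sunsets. Your old plastic tubes were probably just hazy enough to hide it.

At 105 nm with a PDI of 0.07 and nothing settling, you have a good, uniform prep, so go ahead this afternoon. Just match the blank's lipid concentration to your test samples so that any background from scattering is comparable.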